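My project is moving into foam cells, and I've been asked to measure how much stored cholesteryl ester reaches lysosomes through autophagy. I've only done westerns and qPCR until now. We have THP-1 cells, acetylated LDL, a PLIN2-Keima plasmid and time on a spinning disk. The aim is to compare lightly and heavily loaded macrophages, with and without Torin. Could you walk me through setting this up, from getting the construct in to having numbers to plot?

I'd make a stable line and image it live. Keima reports delivery of droplet coat to acid, so you will also need a cholesteryl ester assay.

1. Move PLIN2-Keima into a lentiviral vector if necessary, since THP-1 cells transfect poorly. Transduce monocytes and sort modest expressers, because excess PLIN2 stabilizes droplets.
2. Differentiate on glass with 50 nM PMA for 48 hours, then rest for 24 hours.
3. Load with 10 or 50 to 100 µg/mL acetylated LDL for 24 hours. Chase overnight in 0.2% BSA so incoming LDL can clear lysosomes.
4. Give vehicle or 250 nM Torin 1 for six hours, each with and without 100 nM bafilomycin.
5. Collect z-stacks at 37°C, exciting at 445 (or 405) and 561 nm with the same emission filter near 620 nm. Ask the facility to configure this beforehand. Include loaded, untransduced cells for autofluorescence.
6. In Fiji, subtract background and threshold the 561/445 ratio using bafilomycin as the negative. Calculate acidic area over total Keima area for about 50 cells per condition, and plot means from three independent differentiations.

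Lipid-filled lysosomes can be less acidic, so Keima might undercount delivery with heavy loading. To see whether your cells are affected, prelabel lysosomes with far-red dextran in one pilot. If most enclosed droplets pass your threshold in every condition, carry on. Otherwise, count enclosed droplets instead.

In parallel wells, measure ester as total minus free cholesterol, with and without 10 µM Lalistat 2 for 24 hours after the chase. Add an ACAT inhibitor to prevent re-esterification. The protected ester estimates lysosomal hydrolysis, and ATG7 knockdown tests autophagy dependence.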